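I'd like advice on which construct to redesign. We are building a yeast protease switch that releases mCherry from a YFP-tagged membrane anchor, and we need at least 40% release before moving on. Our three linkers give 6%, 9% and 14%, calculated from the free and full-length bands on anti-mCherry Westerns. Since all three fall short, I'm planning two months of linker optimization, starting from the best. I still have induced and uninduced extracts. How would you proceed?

All three percentages depend on detecting free mCherry, which can give much less blot signal per molecule than its parent fusion. Estimates can come out fivefold too low or worse, so you may already have met your target. Postpone the redesign for a few days.

Start by probing your saved extracts with anti-GFP and calculating the anchor fragment's share of the YFP signal. Also calculate 1 − U(induced)/U(uninduced), where U is the full-length signal at equal loading, provided uninduced cells leave the reporter intact. This includes nonspecific degradation, but a large precursor loss with little product gain suggests under-detection.

Then calibrate with equal amounts of completely cut and intact reporter on one membrane. Divide the cut signal by the intact signal to get k, and convert each product signal P to P/(P + kU). The bias has been examined in few setups, so a borrowed factor won't do.

Confirm release by measuring mCherry fluorescence in soluble and membrane fractions. Redesign only if all three still miss 40%, and choose your starting linker afresh, because the ranking may change.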